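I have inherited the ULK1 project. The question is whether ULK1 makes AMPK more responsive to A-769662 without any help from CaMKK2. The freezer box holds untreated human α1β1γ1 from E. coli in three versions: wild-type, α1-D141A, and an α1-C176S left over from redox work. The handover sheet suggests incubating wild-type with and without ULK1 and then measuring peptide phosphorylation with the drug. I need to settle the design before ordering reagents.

My choice of substrate matters most. Wild-type will probably have autophosphorylated over half its β1-Ser108 in the bacteria. Since that phosphate stabilises the drug pocket, much of the effect I am looking for would already be present in my control. D141A avoids this but has no activity to measure. C176S should arrive with Ser108 unphosphorylated and still be activatable, which spares me a phosphatase step.

Support for that is slim, so I will first blot it beside wild-type for pSer108, pThr172 and total α1 and β1, using CaMKK2-treated wild-type as the positive control. A feeble response to A-769662 alone will not worry me, provided that adding AMP gives synergistic activation.

Next I will incubate C176S and MgATP with and without ULK1, starting with 30 minutes. I need to see pSer108 appear while pThr172 stays absent. Then I will compare activation by 20 μM A-769662, expecting more in the ULK1 sample. ULK1 has other sites on AMPK, so I must also make C176S with β1-S108A before crediting any gain to Ser108.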